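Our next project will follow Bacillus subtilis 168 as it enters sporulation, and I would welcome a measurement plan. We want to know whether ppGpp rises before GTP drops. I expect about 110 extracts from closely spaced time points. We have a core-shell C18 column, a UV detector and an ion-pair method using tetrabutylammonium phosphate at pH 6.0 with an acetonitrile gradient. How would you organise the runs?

Plan on two separations, and test the ppGpp one before collecting the full series. In E. coli extracts, ion-pair UV generally misses resting ppGpp and resolves the induced peak badly. If the same holds in Bacillus, you would notice the rise late and could reverse the apparent order of events.

1. Divide pilot extracts from growing and starved cells between your C18 and a 5 µm, 4.6 × 150 mm strong anion-exchange column. Run the latter isocratically in 0.36 M NH4H2PO4, pH 3.4, with 2.5% acetonitrile. Set it to 1.5 mL/min, 26 °C and 252 nm.
2. Start with about 5 OD600 units, which is what basal ppGpp requires in E. coli. Compare spiked and unspiked portions to see whether your cells give a resolved native peak. In E. coli this method also measures induced pppGpp, though not basal pppGpp.
3. Keep GTP on the C18, since the anion-exchange conditions separate ordinary nucleotides poorly.
4. Save a ppGpp standard trace while the C18 is new, and compare a freshly thawed aliquot every ten injections. With E. coli extracts, one or more packings of this kind split that peak after 30–50 runs. It looks like the end of the column, whose reported life is actually around 250 runs.
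5. Check that your column accepts pH 8.0, then try 50 mM EDTA at that pH, initially every 20–25 injections. This restores the shape in the E. coli system without making ppGpp reliably quantifiable. Your standard will show whether the benefit carries over. Bracket the wash with mostly water to avoid precipitation in acetonitrile.
6. Whenever the standard deforms, wash, re-equilibrate and inject it again. Retire the column only if recovery fails and GTP has also worsened.
7. Spike lysate every 10–20 anion-exchange runs, because retention shortens with use.

Once the pilot shows a measurable starting level, run the full course with ppGpp on anion exchange and GTP on washed C18.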